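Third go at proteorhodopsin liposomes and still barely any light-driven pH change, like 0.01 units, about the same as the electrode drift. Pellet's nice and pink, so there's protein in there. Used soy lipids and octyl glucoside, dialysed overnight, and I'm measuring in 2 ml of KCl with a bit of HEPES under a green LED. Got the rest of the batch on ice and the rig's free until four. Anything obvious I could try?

My best bet is that the HEPES is hiding the signal, with membrane potential stalling the pump as well. You can test both before four.

1. Pellet an aliquot and resuspend it in unbuffered 100 to 150 mM KCl, using the smallest volume that covers the electrode. Start near pH 8, since proteorhodopsin pumps poorly below its pKa of about 7 to 7.5.
2. Add 1 µM valinomycin so potassium can cancel the voltage.
3. Bring the LED close, shield the electrode with foil, stir until the baseline settles, and run cycles of two minutes on and two off.
4. Add 10 µM CCCP and repeat. Real pumping should collapse, whereas light and heating artefacts persist.
5. Finish with 10 nmol of HCl to calibrate the response in protons.

If it's still flat, suspect leaks from leftover octyl glucoside. Give a fresh aliquot an hour or two with washed Bio-Beads, about 50 mg/ml, and retest. An acid pulse helps here: tight vesicles give a sharp drop followed by a slow partial rebound, while leaky ones settle at once.

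If they're tight but inactive, mixed orientation may be cancelling the pumping, which the pink colour can't reveal. Next time, insert the protein into preformed, detergent-destabilised liposomes and trap pyranine inside for a more sensitive readout. Keep the remaining batch dark on ice, unfrozen.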